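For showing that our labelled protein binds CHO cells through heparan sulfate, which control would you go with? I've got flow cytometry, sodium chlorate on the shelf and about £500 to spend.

I'd use heparinase digestion, because it removes heparan sulfate specifically, whereas chlorate reduces sulfation generally. A small pack of heparinase III, or a I/III blend, should fit your budget.

- Detach cells with EDTA, since trypsin strips proteoglycans.
- Start with about 10 mIU/ml enzyme for an hour at 37 °C in buffer containing calcium and 0.1% BSA, alongside a mock digest. Check the units, as one international unit is about 600 Sigma units.
- Wash, then bind a subsaturating concentration of protein for 30 to 60 minutes on ice, which limits uptake and heparan sulfate recovery.
- Compare background-subtracted median fluorescence of live cells over three experiments.

Add competition with 10 to 100 µg/ml heparin as cheap support, though alone it only shows that the protein binds heparin. If digestion has little effect, check it worked with 10E4 antibody staining before ruling heparan sulfate out.

Your chlorate makes a useful second test. Grow cells in 30 mM for 24 to 48 hours in low-sulfate medium such as Ham's F-12 with dialysed serum, and include a 10 mM sodium sulfate rescue.

If you can borrow pgsD-677 cells, which lack heparan sulfate but retain chondroitin sulfate, comparing them with CHO-K1 is the strongest alternative.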